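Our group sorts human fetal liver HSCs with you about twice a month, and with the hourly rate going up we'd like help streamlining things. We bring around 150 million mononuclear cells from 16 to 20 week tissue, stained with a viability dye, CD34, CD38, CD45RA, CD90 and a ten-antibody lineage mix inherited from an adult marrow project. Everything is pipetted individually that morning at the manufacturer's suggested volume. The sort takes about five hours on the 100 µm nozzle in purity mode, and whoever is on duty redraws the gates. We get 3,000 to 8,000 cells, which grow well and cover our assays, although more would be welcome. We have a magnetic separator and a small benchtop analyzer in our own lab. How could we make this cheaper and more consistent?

The biggest saving is to enrich CD34+ cells on your own magnet before coming. Most of those five hours go on cells you don't want, and enrichment should bring the sort to under an hour.

1. Use CD34 microbeads on a filtered suspension, then stain the enriched fraction. One column pass is usually enough, since the sorter supplies the purity. Expect a few million cells, and use a CD34 clone compatible with the beads, such as 581 or 8G12.

2. Titrate the antibodies on your analyzer, where its lasers allow. Many work at a half or a quarter of the suggested amount, and you'll now be staining in only 100 to 200 µL.

3. Trim the lineage mix. After enrichment, CD235a, CD3, CD14, CD19 and CD56 in one color are a reasonable start. Check whether yours contains CD33, CD66c or CD11b, which may be costing you cells. The first two are broadly expressed on fetal liver CD34+ cells at this age, and CD11b can be expressed on fetal HSCs. Leave them out unless staining each in its own channel, against an FMO, shows it would exclude very few of your CD34+ CD38-low CD45RA-negative CD90+ cells.

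4. Make one master mix. The lineage antibodies can usually be premixed for several sorts and stored cold and dark, but add tandems and Brilliant dyes on the day.

5. Agree on a saved template with us, with bead-tracked settings and a one-page gating guide. Use FMOs for CD90 and CD45RA and a fixed rule for CD38, such as the lowest 10 to 20% of CD34+ cells, matched to your past successful sorts. Frozen aliquots from one donor make a useful reference.

Keep the 100 µm nozzle and purity mode, since your cells grow well. Lower event rates will mean fewer conflict aborts, which may offset the column losses.

Before switching, split one sample between the old and new methods and compare HSCs recovered per million starting cells, growth and total cost including beads. Check the flow-through for CD34+ cells on your analyzer. If too many escape, try magnetic CD235a depletion instead, which saves less sorting time but leaves the HSCs free of beads. Book two hours for the first fully enriched run, then shorten it.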